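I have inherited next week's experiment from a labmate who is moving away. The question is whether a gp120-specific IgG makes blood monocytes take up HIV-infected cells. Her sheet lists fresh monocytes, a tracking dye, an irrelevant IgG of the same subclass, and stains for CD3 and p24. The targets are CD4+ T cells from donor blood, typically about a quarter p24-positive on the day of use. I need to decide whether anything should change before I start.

My first question is whether a monocyte can enclose these targets. Trouble can arise with a large line such as CEM-NKr, where uptake may stay at background even with an active antibody, probably because of size. Her sheet specifies blood CD4+ T cells, which are already the smaller, preferred target. A quarter infected is comfortably within the sufficient range of 10–40%. I will go ahead as written.

1. I will isolate the T cells by negative selection, give them 48 hours with phytohemagglutinin, and use them three to four days after the containment lab infects them. That morning I will confirm the p24-positive fraction among viable cells.
2. Each well gets 30,000 targets and antibody for 30 minutes at 37°C. I will cover 0.05–1 µg/mL with both IgGs and leave some wells without antibody.
3. Next come 90,000 dye-labeled monocytes per well, for three hours. I should not cut this short, since specific uptake may take two hours to appear.
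4. After washing, I will stain surface CD3, then fix, permeabilize, and stain p24.
5. The antibody-free wells will set my p24 gate. My result is the percentage of dye-positive cells containing p24 with the test IgG, minus that percentage with the irrelevant IgG.
6. I will confirm that the positive monocytes lack surface CD3, since a T cell stuck to the outside would also contribute p24. Imaging can separate whole cells from virions or fragments if we need that distinction.

Experience with this assay is mixed across labs, and these conditions rest on limited evidence, so I will use the first run to check dose and timing for our antibody. An IgG signal may be modest, which makes the matched control important. Nothing here calls for different targets, and I can order the blood today.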